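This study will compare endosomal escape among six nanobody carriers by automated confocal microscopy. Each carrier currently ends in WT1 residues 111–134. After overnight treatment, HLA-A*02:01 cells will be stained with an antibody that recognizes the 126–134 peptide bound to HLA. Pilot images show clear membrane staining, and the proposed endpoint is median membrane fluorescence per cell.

Escape will be estimated only from rebuilt fusions, because constructs ending at the epitope's final residue can load surface HLA without entering cells. We will append native WT1 tails of 7, 13 and 16 residues to make cytosolic cleavage necessary. Shorter tails are excluded because they may also prevent presentation after uptake. Since these lengths derive from one other epitope, each will be tested at 4 µM. The comparison will use the tail that stains most strongly after 18 hours at 37 °C while remaining at background after 3 hours at 4 °C.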